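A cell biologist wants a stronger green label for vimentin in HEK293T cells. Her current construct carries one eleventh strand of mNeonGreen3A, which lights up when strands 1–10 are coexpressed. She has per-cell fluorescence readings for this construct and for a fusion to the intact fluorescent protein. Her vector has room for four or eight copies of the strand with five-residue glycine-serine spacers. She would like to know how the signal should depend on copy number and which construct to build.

A strand yields light only after it completes a barrel. For N tagged molecules with n strands each, the green signal is therefore roughly N × n × f × q, where f is the fraction complemented and q is the brightness per barrel.

A reference fluorophore expressed from the same transcript tracks N. Define B(n) as the median ratio of green to reference signal. If q stays constant, the gain is B(n)/B(1) = n × f(n)/f(1).

Simple repetition assumes that f holds steady. For native mNeonGreen3A, however, four copies are only modestly brighter than one, even with spacers and excess partner. The likely reason is that hydrophobic residues in neighboring repeats bind each other and lower f. The design follows from this.

1. Raising f(n) means removing sticky residues that the barrel can spare. Model the array alone for contacts, then inspect the assembled barrel. The final aspartate and two methionines are dispensable, and the methionines join the predicted cluster, so cut every repeat to positions 1–13.

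2. Charge and polarity may separate the repeats further. Keep the spacers, and try one or two terminal aspartates, with either phenylalanine or tyrosine at position 12.

3. Unfused arrays are dim, so attach each to H2B or trimmed SUMO. Where synthesis fails, double the repeats through BglII/BamHI ligations, whose junctions encode glycine and serine.

4. Because f(1) cannot reveal contacts between repeats, rank the variants as arrays, alongside the native array.

5. Partner supply must not limit f. Use a fourfold excess of large-fragment plasmid carrying its own marker, hold total DNA constant, and calculate B in marker-positive cells.

6. A small B(1) inflates the gain, so also compare B with the intact protein.

7. Check for an unchanged emission spectrum and for aggregates at high expression, especially with eight copies.

Even good arrays gain less than twofold per doubling. The sticking mechanism rests on a structure prediction, so keep only edits that improve measured brightness.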